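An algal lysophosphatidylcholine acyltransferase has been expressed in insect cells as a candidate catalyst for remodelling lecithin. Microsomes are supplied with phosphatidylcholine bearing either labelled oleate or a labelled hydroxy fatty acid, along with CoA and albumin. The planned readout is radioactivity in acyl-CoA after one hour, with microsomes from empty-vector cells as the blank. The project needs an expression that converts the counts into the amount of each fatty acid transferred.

Let v be the transfer rate and k the rate constant for acyl-CoA hydrolysis by host thioesterases. Labelled acyl-CoA, C, and free acid, F, then obey:

dC/dt = v − kC, and dF/dt = kC.

When hydrolysis is fast, C levels off near v/k, so it reflects product stability as much as transfer. In yeast microsomes, ricinoleoyl-CoA is hydrolysed roughly five times faster than oleoyl-CoA, and albumin widens the gap by protecting the latter. Unlabelled acyl-CoA does not stop the loss. Whether insect membranes behave similarly needs testing, by incubating each ester with blank microsomes at the working albumin concentration.

Whatever k is, summing gives d(C + F)/dt = v. Hence:

Amount transferred = (acyl-CoA dpm + free acid dpm − blank dpm) / specific radioactivity.

After acidic chloroform/methanol extraction, count C in the washed aqueous phase with its protein precipitate, and F in the chloroform phase after thin-layer chromatography.

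Phospholipases would add a CoA-independent term to dF/dt. Expose it by scavenging CoA with dithionitrobenzoic acid in excess over thiols. Release that persists cannot be credited to transfer onto CoA.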